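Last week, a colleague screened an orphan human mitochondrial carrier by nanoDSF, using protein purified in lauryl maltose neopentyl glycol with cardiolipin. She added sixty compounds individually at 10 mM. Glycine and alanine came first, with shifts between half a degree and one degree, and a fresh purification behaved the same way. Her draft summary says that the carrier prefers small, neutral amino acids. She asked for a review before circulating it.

The shifts are probably real, but the claimed preference is unsupported. Increases of this size are what 10 mM glycine and alanine can produce in carriers that transport quite different molecules. A second purification would reproduce that effect, and two similar compounds could share it. The other negatives may simply mean that the library lacks the substrate.

The missing control is a set of other proteins. She should test both hits at 10 and 50 mM on her carrier and on the phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers, keeping buffer, detergent and cardiolipin alike where possible. Each shift should be taken from that protein's untreated melting temperature, with uncertainty from separate purifications. A larger response at 50 mM would settle nothing alone. What matters is whether her carrier stands well above the others at the same dose. If it does, liposome assays are warranted, since some carriers do transport these amino acids.

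Meanwhile, the summary should read: "The small shifts are compatible with nonspecific stabilization. No convincing substrate candidate emerged, and we will expand the library."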